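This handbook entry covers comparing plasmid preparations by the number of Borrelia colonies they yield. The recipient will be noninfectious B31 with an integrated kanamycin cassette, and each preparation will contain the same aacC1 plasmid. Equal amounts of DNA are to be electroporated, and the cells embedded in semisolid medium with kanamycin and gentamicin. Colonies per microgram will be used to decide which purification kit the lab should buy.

1. Check the recipient before trusting counts at 40 µg/mL gentamicin. In sparse liquid culture, B31 with plasmid-borne PflgB-aphI grows at that dose and needs about 80, four times the usual inhibitory amount. An integrated cassette and semisolid medium may behave differently, so test before changing anything.

2. Plate the recipient, its unmarked ancestor and an aacC1 strain on twofold steps from 10 to 320 µg/mL. Match the planned cell load, medium and incubation time, since the dose must work under those conditions.

3. Keep 40 if it prevents recipient colonies. Otherwise try a dose of 80 or more that prevents them while sparing the aacC1 strain, because untransformed colonies would inflate each kit's score. Keep kanamycin at 200 µg/mL.

4. Plate a no-DNA electroporation with every batch to reveal background. If background persists at the higher dose, try a streptomycin-marked plasmid at 100 µg/mL.

5. Test colonies by PCR, since growth alone does not establish uptake. Rank the kits only when the control is blank and the tested colonies carry the marker.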